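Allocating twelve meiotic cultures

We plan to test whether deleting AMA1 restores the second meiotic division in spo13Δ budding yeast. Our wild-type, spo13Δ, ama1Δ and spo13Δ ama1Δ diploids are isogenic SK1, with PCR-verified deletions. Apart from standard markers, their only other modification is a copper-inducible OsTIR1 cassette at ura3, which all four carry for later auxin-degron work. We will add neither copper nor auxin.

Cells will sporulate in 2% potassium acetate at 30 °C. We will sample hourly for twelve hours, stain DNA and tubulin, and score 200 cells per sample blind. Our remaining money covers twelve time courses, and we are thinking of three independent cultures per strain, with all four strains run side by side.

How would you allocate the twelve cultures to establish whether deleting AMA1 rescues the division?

The comparison that answers your question is spo13Δ against spo13Δ ama1Δ, so the issue is whether the other two strains deserve half the money. I think they do. Wild type shows that each day's sporulation worked and when the second division normally occurs. The ama1Δ single mutant shows what two divisions look like without Ama1, which is the fair benchmark for a rescued double mutant.

Ama1 is also needed for spore formation and normal exit from meiosis, so counting dyads and tetrads could hide a rescue completely. Your DNA and tubulin stains avoid that. They also help distinguish a real second division from fragmented nuclei, since you should see one spindle followed by two, with the DNA then separating into as many as four masses. Hourly samples may miss a brief stage in any given cell, but 200 cells per sample over twelve hours should reveal a substantial rescue in SK1, even with some delay.

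The OsTIR1 cassette is unlikely to mislead you. Copper promoters leak, and TIR1 can cause some degradation without added auxin, but that matters for proteins carrying a degron, and your strains have none. TIR1 also binds the cell's own SCF machinery, but any burden from uninduced expression should be slight and is shared by all four strains. I see no reason to spend cultures on cassette-free controls.

That leaves variation in how efficiently cultures enter meiosis, which independent cultures and side-by-side runs already address. Since spo13Δ cells should rarely complete two divisions, a convincing rescue ought to stand well clear of that variation. Three replicates could leave a very weak effect unresolved, but I am fairly confident that they will settle whether the division is restored in a sizeable share of cells.

Go ahead as planned, with three independent cultures of each of the four strains, run side by side.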